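Does destroying a reagent's activity leave something inert? S-nitrosocysteine, which donates nitric oxide, decays in light and air, so old stock looks like an ideal negative control. Yet it can nearly eliminate receptor responses in brain sections, even one that fresh stock strengthens. Unidentified breakdown products are probably responsible.

Knowing that the original function has gone tells us nothing about what the inactivation created, and any new activity distorts the comparison.

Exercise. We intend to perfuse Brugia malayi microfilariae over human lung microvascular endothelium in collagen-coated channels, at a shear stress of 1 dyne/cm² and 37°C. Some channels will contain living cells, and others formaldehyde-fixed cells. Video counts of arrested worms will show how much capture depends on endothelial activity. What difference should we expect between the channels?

Solution. Living cells correspond to fresh stock, and fixed cells to old stock. Fixation ends metabolism, but it also leaves a chemically altered surface. The cases share this logic, though their chemistry is unrelated.

We therefore cannot assume that fixed channels will catch fewer worms. On umbilical vein cells in static culture, fixation can raise adherence by a factor of ten or more. A similar rise here would mask active capture or suggest active repulsion. Results are inconsistent between laboratories, and lung cells under flow need their own check.

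Run live, azide-treated and fixed channels together. For the azide arm, titrate sodium azide to the lowest inactivating dose, expose for two hours at 37°C, and wash five times with warm PBS. Verify inactivity and coverage before and after perfusion, since cells may recover. Infer the role of metabolism from azide versus live, and report fixed channels separately as surface modification.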